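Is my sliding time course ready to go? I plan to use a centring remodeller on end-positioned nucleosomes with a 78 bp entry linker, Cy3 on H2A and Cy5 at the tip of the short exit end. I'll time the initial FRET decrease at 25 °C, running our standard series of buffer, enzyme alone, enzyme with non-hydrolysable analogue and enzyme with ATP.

A label on a moving substrate is worth a thought, since attachments can make or block contacts. Capture tags on RNA-binding probes, for example, can pull down unrelated RNA, probably by sticking to it weakly.

In sliding assays, a dye dragged into the wrapped core can impede movement, producing failed attempts that resemble reversals. Labs disagree on this, so people using entry-side dyes should check them against unlabelled nucleosomes on a gel.

That obstruction needs the dye to enter the core, though, and yours travels away from it during the step you are timing. Binding can change FRET without ATP too, but your standard series already covers that. Run it as planned, and read the hydrolysis-dependent decrease as sliding.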